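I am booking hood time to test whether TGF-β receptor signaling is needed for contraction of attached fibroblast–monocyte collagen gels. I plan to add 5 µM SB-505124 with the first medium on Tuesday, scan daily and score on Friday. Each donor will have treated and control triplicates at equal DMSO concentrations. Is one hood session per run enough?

Best answer. Solvent effects need not trouble you, since DMSO is equal across the arms. The thing to examine is whether one opening dose suits a response that appears two days later. Slow responses can have distinct windows of sensitivity, and an inhibitor given at the wrong time can make a necessary pathway look irrelevant. The JAK inhibitor tofacitinib does this in these very gels: for reasons not yet understood, it fails at 0 h but largely blocks contraction at 24 h.

That trap requires a drug for which early addition is ineffective. Yours is SB-505124, which at 5 µM reduces contraction when given at 0 h and loses that effect if postponed to 24 h. Your schedule already fits it.

Book the single Tuesday session, allowing an hour for the gels to set, and add the inhibitor with the medium. On Friday, compare percent contraction using paired donor means.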